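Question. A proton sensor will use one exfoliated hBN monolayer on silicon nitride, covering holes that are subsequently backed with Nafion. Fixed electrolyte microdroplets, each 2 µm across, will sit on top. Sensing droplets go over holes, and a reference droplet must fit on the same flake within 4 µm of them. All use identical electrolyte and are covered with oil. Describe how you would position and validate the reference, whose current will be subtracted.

Model answer. Evaporation is the familiar difficulty with small droplets, but the oil suppresses it.

The design places a contact meant to carry no signal close to working contacts, on a shared permeable sheet. Solid backing stops flow straight down, yet leaves flow along the interface possible wherever the sheet stands clear. A broad contact needs to overlap only one such passage to collect signal, and its single reading gives no hint of where that signal entered.

The passages here would be wrinkles formed during coating. Under a scanning probe, monolayer hBN wrinkles connected to polymer-backed holes can conduct over micrometres of substrate, probably because they contain water. Few examples are known, and the effect under fixed droplets remains a suspicion. A reference straddling one could read high, so that subtraction would remove real signal. It might also be mistaken for failed insulation.

The position should be chosen by tracing wrinkles, because intact nitride does not guarantee zero current and no safe distance is established. After applying Nafion, and before adding droplets or oil, map height and adhesion by atomic force microscopy. Include every nearby hole, even unused ones. Mark ridges a few nanometres high, and select a flat patch on which the entire 2 µm footprint avoids both ridges and rims.

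To validate it, measure the settled current, which should lie at the instrument's noise floor. A spare droplet on a supported wrinkle leading to a hole would test for channel transport. If the reference itself reads high, compare its actual footprint with the ridge map, and investigate leakage or damage if it touches no connected wrinkle.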